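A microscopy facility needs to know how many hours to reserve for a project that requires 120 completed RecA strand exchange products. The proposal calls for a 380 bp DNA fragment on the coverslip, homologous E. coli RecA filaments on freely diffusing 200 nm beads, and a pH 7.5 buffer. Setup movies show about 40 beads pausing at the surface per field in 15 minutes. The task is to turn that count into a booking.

Each product arises from three successive events: a bead pauses, the pause becomes a stable tether, and the tether proves to be full duplex.

Let n be the encounters per field, meaning pauses longer than free diffusion allows, or over 200 ms here. Let e be the fraction that survive washing, and f the fraction of survivors whose Brownian motion matches a full-duplex standard. Then F fields yield P = F × n × e × f products, so

F = P / (n × e × f).

The decisive term is e. For the proposed blunt fragment at pH 7.5 it is nearly zero, and no reasonable booking will suffice. Complementary single-stranded ends raise it to roughly 0.1–0.2, probably by easing invasion. The estimate therefore requires a different target, prepared as follows.

1. Design a 5′-anchored 380-nucleotide strand fully complementary to the invader, and a centered 304-nucleotide outgoing strand, leaving 38 nucleotides free at each end.
2. Amplify the three strands separately, using nested primers for the outgoing one. Use a 5′-phosphorylated primer for each unwanted strand and remove that strand with lambda exonuclease.
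3. Gel-purify the strands, anneal the target, and gel-purify again so that bare anchors cannot inflate e.
4. Attach beads to the invader's 5′ end and form filaments with 2 µM RecA, 2 mM ATP and ATP regeneration at pH 7.5.

With planning values of e = 0.15 and f = 0.65, F = 120 / (40 × 0.15 × 0.65), which rounds up to 31 fields, or about eight recording hours. If blunt ends are essential, use pH 6.5 and triple that time.

Reserve extra time for a RecA-free control, which should give a few percent at most, and for confirming displacement by release of beads placed on the outgoing strand. The planning values have limited support, so replace them with your own pilot values before finalizing the booking.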